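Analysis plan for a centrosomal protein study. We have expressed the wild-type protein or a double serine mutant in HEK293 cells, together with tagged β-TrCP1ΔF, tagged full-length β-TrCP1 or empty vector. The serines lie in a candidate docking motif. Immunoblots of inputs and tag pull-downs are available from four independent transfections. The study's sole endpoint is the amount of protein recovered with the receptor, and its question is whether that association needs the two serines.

The customary comparison of mutant and ΔF samples misleads when used to claim that a function needs the ligase, because both disable one site. Such claims vary between laboratories and need checking locally by double knockout and add-back. Our endpoint is association through that site, so the customary analysis applies.

We will subtract empty-vector background, divide recovered protein by its input and by recovered receptor, and report the mutant-to-wild-type ratio for each receptor form and transfection. Ratios consistently near zero will show that association requires the serines.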